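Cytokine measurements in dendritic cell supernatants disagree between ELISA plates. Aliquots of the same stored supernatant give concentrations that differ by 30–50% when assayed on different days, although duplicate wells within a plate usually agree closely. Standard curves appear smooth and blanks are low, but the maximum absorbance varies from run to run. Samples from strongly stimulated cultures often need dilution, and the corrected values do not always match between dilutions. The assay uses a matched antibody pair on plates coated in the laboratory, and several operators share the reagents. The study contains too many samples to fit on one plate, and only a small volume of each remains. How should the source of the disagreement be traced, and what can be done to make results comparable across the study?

The likeliest cause is calibration that shifts between runs, especially through preparation or storage of the standard. A wrongly concentrated standard still gives a smooth curve and tight duplicates. Changing maximum absorbance also suggests variable coating or development, although each plate's curve should largely correct for that. The dilution mismatch may be a separate problem, caused by readings near the plateau or by matrix effects.

Trace it using spare or newly stimulated supernatant, keeping study samples frozen:

1. Review existing runs by operator, reagent lot and standard age. If samples on a plate shift together, suspect calibration. If values fall with successive thaws, suspect sample degradation.
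2. On one plate, compare fresh standard with the current stock, and have each operator prepare a curve. Differences between stocks implicate storage or reconstitution, while differences between operators implicate pipetting.
3. Run a twofold series of a strong supernatant in both assay buffer and culture medium, with matching standards. Disagreement only at the curve's ends indicates a range problem. Corrected values that rise with dilution within range suggest interference, which spike recovery outside about 80 to 120% would support.
4. If these agree, compare coating batches and incubation timing across days.

For the study, use one lot of each reagent, single-use standard aliquots stored at −80°C, one overnight coating batch and ideally one operator. Fix incubation and development times, match the standard and sample matrix, and fit a four-parameter logistic curve on every plate. Include low, medium and high pooled supernatant controls, aiming for a between-plate CV below 15 to 20%. Keep each experiment's comparisons together and balance groups across plates.

Thaw samples once and use the dilution established in the pilot. Half-area plates roughly halve the volume needed, while a multiplex bead assay is better if several cytokines are required.

Existing results can be rescaled only if several samples re-assayed from each plate show a consistent proportional shift. Otherwise, rerun them, starting with the key comparisons and out-of-range readings.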